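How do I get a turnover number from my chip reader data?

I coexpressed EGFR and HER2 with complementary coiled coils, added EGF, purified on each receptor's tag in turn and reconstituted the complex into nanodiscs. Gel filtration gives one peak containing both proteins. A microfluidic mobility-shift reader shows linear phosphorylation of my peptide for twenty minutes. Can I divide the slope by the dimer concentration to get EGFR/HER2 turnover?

The detail that matters is the EGF, which drives EGFR to pair with itself much more strongly than with HER2. Even after coiled coils, two affinity steps and gel filtration, roughly half the dimers can be EGFR homodimers. Such a mixture can give one peak and both bands, and your reader adds up the product from both species.

1. Give the receptors different fluorescent tags and run fluorescence-detection gel filtration with and without EGF and coils. Be suspicious if EGFR pairs readily with itself but needs the tether to hold HER2.

2. Most importantly, measure the EGFR:HER2 molar ratio, R, in the final nanodisc pool by calibrated fluorescence or quantitative mass spectrometry. If only these two dimers are present, the heterodimer fraction is f = 2/(R + 1). Check for drift across the peak.

3. Cross-check by cryo-EM, allowing for both species and counting before you discard classes. Counts only approximate solution abundance.

4. Replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while sparing HER2 binding and HER2 phosphorylation in cells. Replacing HER2's arm, 270–285, impairs the heterodimer and provides a negative control. Neither variant is validated for purification or turnover work, so measure their compositions too.

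5. Assay EGFR homodimers in matching nanodiscs to get k_homo. Calling your slope per total dimer k_obs, calculate k_hetero = [k_obs − (1 − f) × k_homo]/f and propagate the error in f. This mass balance assumes independent contributions and is untested here, so compare it with the EGFR arm variant preparation.

At f = 0.5, the true rate could be anywhere from zero to twice your observed value. Until you know f, report the preparation's activity with the homodimer contribution undetermined. Even the corrected number describes tethered receptors in nanodiscs, since their contacts in cells are transient.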